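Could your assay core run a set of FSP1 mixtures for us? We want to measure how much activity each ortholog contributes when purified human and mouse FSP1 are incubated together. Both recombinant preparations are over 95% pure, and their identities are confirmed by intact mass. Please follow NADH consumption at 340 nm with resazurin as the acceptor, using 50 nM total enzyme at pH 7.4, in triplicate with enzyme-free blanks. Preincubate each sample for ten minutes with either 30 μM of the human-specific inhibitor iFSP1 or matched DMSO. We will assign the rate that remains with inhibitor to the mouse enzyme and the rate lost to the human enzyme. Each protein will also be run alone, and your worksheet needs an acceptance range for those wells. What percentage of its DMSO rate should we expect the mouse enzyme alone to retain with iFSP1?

The proposed subtraction requires the mouse enzyme to retain essentially all its activity and the human enzyme essentially none. Purity and intact mass make a mix-up or substantial cross-contamination unlikely, and matched DMSO accounts for the solvent. Enzyme-free blanks will correct for direct reaction between NADH and resazurin. Any steady absorbance from iFSP1 at 340 nm shifts the baseline without changing the slope, provided the reading stays within the linear range.

The description “human-specific” is less secure. Selectivity is a difference in potency under particular conditions, and iFSP1 acts on human FSP1 in cells at concentrations well below 30 μM. Failure to sensitize mouse cells does not establish that purified mouse protein is unaffected by a high dose, with no serum or membranes to take up the compound and with an artificial electron acceptor. Here the inhibitor is in 600-fold excess over enzyme and has ten minutes to bind. For a simple inhibition curve, a mouse IC50 of 300 μM would leave about 91% of the rate, whereas one of 30 μM would leave 50%. Nothing supplied distinguishes these possibilities, and aggregation of a hydrophobic compound could add inhibition regardless of species.

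Any such loss would be credited to the human enzyme. If the mouse protein retained half its activity and the human protein were fully blocked, a mixture with equal contributions would be reported as 25% mouse and 75% human. Triplicates would agree closely on that wrong answer. An acceptance range of 90–110% would also cause the core to reject the very wells that revealed the problem.

No percentage can therefore be justified in advance. Partial inhibition is plausible enough that the worksheet should list mouse retention as a quantity to be measured. The core should first titrate iFSP1 against each protein alone in this assay and choose the concentration that best separates them. Those measured retentions should then set the acceptance ranges and replace the assumed 100% and zero when the mixtures are calculated.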